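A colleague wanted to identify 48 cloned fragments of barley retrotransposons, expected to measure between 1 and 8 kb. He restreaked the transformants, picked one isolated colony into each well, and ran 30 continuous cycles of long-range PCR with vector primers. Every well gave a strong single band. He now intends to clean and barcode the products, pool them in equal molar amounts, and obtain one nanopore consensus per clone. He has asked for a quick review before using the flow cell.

The work is sound, and he can proceed. The spread of sizes deserves a moment's thought, because it would matter if a few dozen long and short molecules shared one tube. They would compete throughout a lengthy amplification, and obtaining enough DNA with the long ones intact would be the challenge. Four rounds of ten cycles, with bead purification and a one-third transfer into new reagents each time, would then be worth trying before any separation by size.

Here, each well received one isolated colony. It therefore held many copies of a single insert, and an 8 kb fragment never shared reagents with a 1 kb fragment. The strong single bands show that continuous cycling did its job. Repeating it in stages would gain nothing, and molecular tags are unnecessary for one consensus per clone.

He should quantify each cleaned product and convert mass using fmol ≈ 1,515 × ng / length in bp. He can then barcode and pool as planned, and check that each consensus matches the size of its band.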